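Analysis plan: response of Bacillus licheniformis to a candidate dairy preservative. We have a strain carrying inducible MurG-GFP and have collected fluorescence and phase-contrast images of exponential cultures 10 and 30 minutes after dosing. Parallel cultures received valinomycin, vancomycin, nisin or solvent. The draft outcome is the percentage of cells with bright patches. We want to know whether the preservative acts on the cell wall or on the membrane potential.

These images arise because MurG follows fluid membrane microdomains, at least in Bacillus subtilis. Valinomycin depolarization clusters those domains, so MurG stays on the membrane in large foci. Lipid II binders also produce large foci, so the draft outcome cannot separate the two mechanisms.

We will instead score large foci, small foci and cytosolic fluorescence separately, excluding cells that have lost phase density. The signal outside the patches will guide interpretation:

- Surviving small foci resemble valinomycin, with fewer expected at 30 minutes.
- Loss of small foci resembles vancomycin.
- Displacement into the cytosol resembles nisin.

These patterns are qualitative and rest on one drug per class in another species. We will use them only if our reference cultures reproduce them, with valinomycin in 300 mM KCl beside a matching medium control.

Mechanistic claims will require further assays. We will test depolarization with both DiSC3(5) and GFP-MinD. We will test wall synthesis by overlaying GFP-MreB images taken 30 seconds apart, reading complete overlap of unclustered, membrane-bound MreB as arrest.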